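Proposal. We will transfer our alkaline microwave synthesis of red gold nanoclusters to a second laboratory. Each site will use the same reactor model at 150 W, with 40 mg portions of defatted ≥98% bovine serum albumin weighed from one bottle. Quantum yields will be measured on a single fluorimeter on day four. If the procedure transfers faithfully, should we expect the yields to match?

Review. Moving between laboratories often means changing reagent sources, and differences in formulation can then masquerade as differences in technique. Rat arteries, for example, keep or lose their response to flow according to the brand of euthanasia drug, possibly owing to additives.

The candidate here would be albumin's bound fatty acids, which modestly raise quantum yield. High-purity albumin that has not been defatted is the brighter choice as supplied, and six palmitic acids per defatted molecule add about a quarter, even after synthesis.

To open a gap between sites, though, their albumins must differ, and yours come from the same bottle. Expect matching yields within ordinary batch scatter, probably a little below 6%. Run the transfer as proposed, with the albumin unchanged.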